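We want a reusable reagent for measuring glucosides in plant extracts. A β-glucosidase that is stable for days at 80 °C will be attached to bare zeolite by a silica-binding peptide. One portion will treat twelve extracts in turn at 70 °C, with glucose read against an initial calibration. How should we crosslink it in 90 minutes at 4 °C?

Most people would worry about cooking the enzyme, but its stability at 80 °C covers that.

Notice instead that one calibration assumes a bound layer will stay unchanged through many different liquids. Attachments that survive assembly often fail in use, and the specimen gets the blame. Loosely weighted microneedle patches can lift from skin under a drug solution, making the drug appear unable to cross.

If your extracts loosen the peptide, later samples will meet less enzyme and could seem poorer in glucosides. Mild crosslinking is poor insurance, since cold 0.5% glutaraldehyde leaves about half the activity elutable.

For so brief a treatment, start at 10%. Use 100 µL per 5 mg of zeolite carrying 20 µg of enzyme, rotate for your 90 minutes, and wash three times. Then rinse an aliquot three times, five minutes each, in 1 M betaine, pH 6. It should release no activity, unlike an uncrosslinked control, but even well-crosslinked enzyme can lose much of its activity over twelve uses, so run a glucoside standard between extracts to check your calibration.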